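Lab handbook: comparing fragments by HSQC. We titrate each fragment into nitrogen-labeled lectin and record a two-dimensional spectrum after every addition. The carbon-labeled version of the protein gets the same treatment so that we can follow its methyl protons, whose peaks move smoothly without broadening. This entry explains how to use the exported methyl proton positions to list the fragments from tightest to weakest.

Different protons can give dissociation constants (Kd) that reverse a ranking, and extremes often come from small or nearly linear shifts.

1. Fit protons individually to expose unreliable curves. Straight lines cannot determine Kd.
2. Rank by one shared Kd per fragment, showing the individual spread. Unlike averaging, this favors larger shifts.
3. Report conflicting large, saturating shifts separately, because pooling hides their disagreement.
4. Omit each proton in turn, because only surviving orders justify claims.
5. Confirm important rankings by another technique. Pooling has support for proteins but remains unvalidated for amino acid–nucleotide binding.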